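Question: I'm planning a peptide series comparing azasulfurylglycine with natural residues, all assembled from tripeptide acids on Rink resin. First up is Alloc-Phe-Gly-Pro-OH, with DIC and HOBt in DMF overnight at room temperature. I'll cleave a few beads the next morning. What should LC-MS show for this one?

Best answer: With backbone analogues, I first ask whether the activated molecule has another way to react, because that can leave you with something quite different from what you drew. Azasulfurylglycine tripeptides do. Their sulfonyl-bound hydrazide NH, probably by losing its proton, lets the fragment split so that mainly the first residue attaches. Masking it with Fmoc, with Alloc on the N-terminus, keeps them whole.

Your first fragment, though, has ordinary glycine in the middle. It contains neither a hydrazide nor a sulfonyl group, so that breakdown is unavailable. You should see the full three-residue extension, still carrying Alloc. Go ahead with the overnight DIC/HOBt coupling as written, with no backbone protection.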